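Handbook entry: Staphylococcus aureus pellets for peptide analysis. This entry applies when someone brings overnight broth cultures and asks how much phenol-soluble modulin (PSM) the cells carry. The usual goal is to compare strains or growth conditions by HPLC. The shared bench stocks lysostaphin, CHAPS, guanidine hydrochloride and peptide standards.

A quick result from a cleared lysostaphin and CHAPS lysate would understate cell-associated PSM, because it can fall below even the surface yield. Released proteins or lipids may trap the peptides, though that is unconfirmed.

1. Pellet 5 ml and save the medium, because it contains most of the recoverable PSM.
2. Omit lysostaphin. Keeping the cells unbroken is the main safeguard for recovery.
3. Vortex for 10 minutes in 300 µl of 6 M guanidine hydrochloride or 2% CHAPS, since water and concentrated sodium chloride are ineffective.
4. Spin for 5 minutes at about 20,000g to remove the cells, then dry the supernatant and extract it with 40% acetonitrile to prepare it for HPLC.
5. Calibrate against N-formylated standards and divide by the culture equivalent injected, so that samples are comparable.
6. Run equal cell equivalents of wash and lysate on SDS-PAGE, because similarly crowded lanes suggest breakage.
7. Report extractable surface PSM only, as lysates establish neither total nor internal amounts. Their shortfall is poorly characterized across strains, so measure it on a split pellet if it matters.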